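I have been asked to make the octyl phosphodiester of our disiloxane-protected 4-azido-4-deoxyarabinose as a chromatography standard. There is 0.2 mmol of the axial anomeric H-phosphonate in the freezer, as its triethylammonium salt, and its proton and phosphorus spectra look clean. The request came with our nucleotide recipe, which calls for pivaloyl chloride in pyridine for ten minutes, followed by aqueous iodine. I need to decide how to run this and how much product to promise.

The phosphorus sits on the anomeric carbon of a silylated deoxy sugar, so once activated it will leave readily. Pyridine could displace it and give an N-glycosyl pyridinium salt as a major by-product. I will use 2,6-lutidine, whose methyl groups hinder that attack, in both coupling and oxidation, since either stage could be vulnerable.

After toluene co-evaporation and a night under vacuum, the salt goes into 3 mL of dry lutidine with 1.0 mmol of octanol. Ten minutes later I will add 0.9 mmol of pivaloyl chloride dropwise. I should allow about 22 hours at room temperature, following by ³¹P NMR and stopping at completion before the disiloxane opens.

Next comes 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water for an hour at 0 °C, then buffered thiosulfate, chloroform extraction and silica with 1% triethylamine in the eluent. I want a signal near −2 ppm and an anomeric proton still coupled to phosphorus.

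I will forecast about 40%, although the gain over pyridine is unquantified.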